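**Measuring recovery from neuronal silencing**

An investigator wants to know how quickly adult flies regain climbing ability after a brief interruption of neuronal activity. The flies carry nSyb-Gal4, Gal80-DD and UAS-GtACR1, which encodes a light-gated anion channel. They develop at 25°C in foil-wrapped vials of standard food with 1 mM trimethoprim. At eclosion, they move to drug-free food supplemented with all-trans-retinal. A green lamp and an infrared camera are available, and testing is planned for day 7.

With this driver and repressor, first ask whether the transgene could have acted during development. Trimethoprim-stabilized Gal80-DD only partly blocks nSyb-Gal4 at 25°C. That matters for RNAi, which acts once expressed and can injure neurons before eclosion. Such experiments call for trimethoprim together with rearing at 18°C.

GtACR1, however, needs light to open, and these flies developed under foil. Any channel made early had no light to activate it. The lamp determines when silencing begins, so rearing at 25°C is suitable and the standard assay can proceed.

1. Keep the adults in darkness on retinal food until day 7. Retinal supplies the channel's chromophore. Treat driver-only and UAS-only controls identically.
2. Sort at least five cohorts of 10–15 males per genotype under dim red light. Allow at least a day for recovery from anesthesia.
3. Transfer each cohort to a clear climbing tube and let it settle. Test all genotypes at the same temperature and time of day.
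4. Tap the flies down and film them under infrared illumination. Record the fraction passing a fixed mark within a fixed time as the baseline.
5. Apply a brief green pulse, using the lowest intensity that reliably immobilizes spare experimental flies. Check that the tube does not warm, and give controls the same pulse.
6. Repeat the climbing test at regular intervals after the light goes off, until scores level out.
7. Divide each score by that cohort's baseline. Find the time at which each cohort regains half its starting performance, and report the mean with a confidence interval, using cohorts as replicates.
8. Inspect the control curves for effects of light or repeated tapping.

A loss of climbing that follows the pulse, reverses in darkness and is absent from controls can be attributed to acute silencing in the adult.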